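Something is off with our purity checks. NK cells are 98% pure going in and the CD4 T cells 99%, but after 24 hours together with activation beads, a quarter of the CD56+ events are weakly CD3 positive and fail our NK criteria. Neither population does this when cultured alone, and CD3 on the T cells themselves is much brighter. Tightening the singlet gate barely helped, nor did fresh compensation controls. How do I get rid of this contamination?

This is most likely trogocytosis, with real NK cells picking up bits of CD3-bearing membrane from the activated T cells. That fits the dim staining and the need for co-culture, and contaminating T cells should be as bright as the rest. If so, the fix is in your gating.

The quickest check is to label the NK cells with CellTrace Violet before mixing, then stain for CD3, CD4, TCR alpha/beta, CD56, NKp46 and viability at 24 hours. Include a sample mixed just before staining as your baseline. Violet, NKp46-positive events with a little CD3, often alongside dim CD4 and TCR, are NK cells carrying T cell material. Violet-negative events would be T cells that have gained CD56 and downregulated CD3, which is less likely this early.

The other candidate is beads or dead T cell fragments stuck to NK cells, which can pass a singlet gate. Look for raised side scatter or viability dye signal in the dim population. Pipette well, remove magnetic beads on a magnet, and wash and stain in cold buffer with 2 mM EDTA and Fc block. If the signal disappears, keep that preparation. If your single cultures had no beads, add an NK plus beads control too.

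Once you've confirmed their identity, define NK cells as live CD56+ NKp46+ events that are CD3 negative or dim, setting the boundary below the T cells in the same tube. A boundary drawn from NK-only or fluorescence-minus-one controls would cut off real NK cells, as could a CD4-negative gate. Use this inclusive gate for purity and yield in every condition, excluding events as bright as T cells, which are T cells or conjugates. Avoid CD3 depletion or a strict CD3-negative sort at this point, because you could lose the very NK cells that interacted most.

If your criteria must stay CD3 negative, remove the T cells by sorting on the dye or CD4 brightness (keeping CD4-dim NK cells), rest the NK cells for 24 to 48 hours in about 100 U/mL IL-2, and restain. Borrowed CD3 should fade, whereas T cells keep or regain theirs. A 0.4 µm transwell should largely prevent the transfer, but only use it if your experiment doesn't need contact.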